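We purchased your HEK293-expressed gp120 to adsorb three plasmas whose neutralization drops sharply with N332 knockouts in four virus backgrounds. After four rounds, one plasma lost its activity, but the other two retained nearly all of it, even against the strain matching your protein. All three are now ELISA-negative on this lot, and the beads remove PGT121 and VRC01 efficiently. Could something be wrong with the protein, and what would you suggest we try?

The protein is probably fine, since it removes PGT121, VRC01 and one plasma's activity. N332-dependent plasma activity can survive gp120 adsorption, so keep your N332 calls: consistent knockout effects in four backgrounds outweigh failed depletion. The antibodies may need the native trimer, or glycans that differ on recombinant gp120. The ELISA shows only that antibodies binding this lot are gone, and further rounds are unlikely to help.

The cause is unsettled and this may not occur in every cohort, so first test the depleted plasmas against wild type and single and double N332-site glycan knockouts. A persisting drop confirms that those antibodies stayed behind. If you need to remove them:

1. Adsorb with a strain-matched, native-like trimer carrying N332, using an N332 knockout trimer and blank beads as controls.
2. In parallel, try the same gp120 made with kifunensine. Depletion here points to glycan processing, whereas depletion only by trimer points to conformation.
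3. If both fail, adsorb on cells expressing the matching Env.

Include your successful plasma as a positive control, and judge depletion by neutralization.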